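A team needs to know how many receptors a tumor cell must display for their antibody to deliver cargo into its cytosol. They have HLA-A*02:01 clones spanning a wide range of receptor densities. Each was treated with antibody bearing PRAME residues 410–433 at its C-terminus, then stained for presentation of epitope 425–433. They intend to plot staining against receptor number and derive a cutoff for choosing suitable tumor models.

A cutoff fitted now could admit models that receive no cytosolic cargo. Staining sums processed epitope and epitope loaded externally, and ending at anchor residue 433 permits external loading even without receptors.

Any added tail should remove the external term, but keeping the processed term takes about seven residues or more. Hence, append 13–16 native residues, ending near 446–449. That range comes from just one other epitope, so screen several lengths. Select the strongest that stains at 37 °C (18 hours) and stays blank at 4 °C (3 hours), then remeasure the clones and fit the cutoff.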